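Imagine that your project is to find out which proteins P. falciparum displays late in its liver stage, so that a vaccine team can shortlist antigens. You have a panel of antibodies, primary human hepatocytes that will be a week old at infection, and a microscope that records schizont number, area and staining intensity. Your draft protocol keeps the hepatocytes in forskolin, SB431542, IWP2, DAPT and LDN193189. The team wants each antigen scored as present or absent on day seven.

Choose your medium by testing single additives on the parasite before you score any antigen. A late protein can look absent simply because the schizonts developed poorly, and the team could then discard a good candidate.

Your draft invites that mistake. Those five compounds keep hepatocytes differentiated, yet together they will probably leave you with fewer, smaller schizonts than B27 medium alone. What surprises people is that IWP2, SB431542 and DAPT are each helpful separately. You cannot add up their benefits to predict the mixture.

So begin with serum-free Williams' E and B27. Because you need maturity, try 0.5 µM IWP2, which increases size, DNA content and MSP1. In other wells, try 10 µM SB431542, which favors counts and MSP1. Refresh daily from the day after plating, and continue after inoculation. Should you want both, make the pair outperform the base and the better single compound, using one donor and one sporozoite batch.

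The evidence against the cocktail comes mostly from day five, so check day seven yourself. Once MSP1 confirms mature schizonts, a negative antibody result becomes much more informative.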